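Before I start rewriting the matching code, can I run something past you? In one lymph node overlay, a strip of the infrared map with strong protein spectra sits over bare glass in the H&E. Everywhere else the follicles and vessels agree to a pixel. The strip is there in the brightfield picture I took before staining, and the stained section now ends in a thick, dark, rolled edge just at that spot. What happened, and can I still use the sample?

The edge of the section almost certainly lifted during staining and rolled back on itself, so leave the code alone. Your brightfield picture shows the strip was there beforehand, the thick, dark edge is that tissue curled up, and the agreement elsewhere shows the registration is working. You can still use the sample.

1. Keep the current transform, and don't try to warp the H&E over the gap, as that would distort the good alignment.
2. Overlay the prestain picture and draw a mask covering both the bare strip and the roll, including the tissue hidden beneath it. Add a margin of two or three infrared pixels, or more if the neighbouring tissue looks dragged.
3. Exclude that area from anything relying on H&E labels, especially classifier training, where those protein spectra would otherwise be labelled as background.
4. Keep the strip's spectra for infrared-only analysis, since they were collected before the damage. If its histology matters, for example to assess the capsule or subcapsular sinus, an adjacent section can provide approximate labels.

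For future sections, dry them thoroughly, rinse gently and use charged slides or a poly-L-lysine coating, as your infrared substrate allows. Keep taking the prestain picture, too.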